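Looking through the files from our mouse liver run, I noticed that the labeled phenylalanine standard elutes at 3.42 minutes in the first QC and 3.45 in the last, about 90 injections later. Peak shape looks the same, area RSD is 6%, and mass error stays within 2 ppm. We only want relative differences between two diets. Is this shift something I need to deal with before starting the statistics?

No, you can go ahead with the statistics. A shift of 0.03 minutes is under two seconds across 90 injections, which is normal for LC, and your peak shape, 6% area RSD and mass accuracy all indicate a stable run. Ordinary alignment and peak matching windows will absorb it easily.

Since phenylalanine only represents one part of the chromatogram, do the usual whole-dataset checks if you haven't already. Confirm that the pooled QCs cluster on a PCA with no trend by injection order, and drop features with a QC RSD above 20 to 30%. Then normalize, log transform and compare the diets with FDR correction. Keep those standard figures for your methods section.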